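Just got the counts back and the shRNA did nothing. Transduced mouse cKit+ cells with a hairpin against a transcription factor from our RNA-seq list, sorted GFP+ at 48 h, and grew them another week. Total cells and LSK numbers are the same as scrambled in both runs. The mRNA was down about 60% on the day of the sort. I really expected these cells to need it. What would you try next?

I'd try a stronger perturbation before giving up on the gene. Many transcription factors work fine at 40% of normal mRNA, and the protein may have dropped even less.

The next possibility is that the knockdown faded, or that weakly silenced cells took over during the week. Check GFP, mRNA and ideally protein at the endpoint, using leftover cells if you have any. Protein near normal means you haven't tested the idea yet.

Your readout could also miss a real effect. Bulk cKit+ cultures are dominated by progenitors, and a week of LSK counts says little about self-renewal.

For the next run, I'd electroporate sorted LSKs with Cas9 RNPs after overnight culture, using two or three separate guides against an early shared exon or the DNA-binding domain. Include a Rosa26 control and an essential gene such as Rpa3. Sequence at days 3, 7 and 14, since a falling frameshift fraction reveals even a modest disadvantage. Also count EPCR+CD150+ LSKs and serially replate colonies. If CRISPR isn't practical, screen four or five hairpins for over 80% knockdown, leave the cells unsorted, and track the GFP percentage against scrambled.

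If the protein is gone and nothing changes, look for an expressed paralog in your RNA-seq. If your factor is tied to interferon signaling and you use an albumin medium such as SFEM, also repeat in polyvinyl alcohol (PVA) medium, since the inflammatory cytokines released in albumin cultures may cover for its loss. If nothing turns up, I'd call it dispensable in these cultures and move on, unless the hypothesis justifies a transplant.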